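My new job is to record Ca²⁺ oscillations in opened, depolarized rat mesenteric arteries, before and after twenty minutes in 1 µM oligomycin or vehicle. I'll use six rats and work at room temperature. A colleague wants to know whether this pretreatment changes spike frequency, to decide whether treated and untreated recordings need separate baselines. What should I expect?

A difference under a single inhibitor makes me pause, because it bundles together everything that the inhibitor does. An inhibitor of amyloid cluster formation on fibrils can also neutralise clusters made elsewhere, so their origin gets misassigned. Likewise, oligomycin can suppress oscillations through reactive oxygen species (ROS), resembling the uncoupler CCCP by another route. To blame ATP, I would need ROS measurements and both drugs tested with a mitochondrial antioxidant.

But misattribution needs an attribution, and my colleague is making none. Slower spiking calls for separate baselines whichever route produces it.

I expect some suppression, though other labs' results are mixed, and the planned recordings are the check. I'll calculate 1 − after/before, compare oligomycin with vehicle using rats as replicates, and hand over the difference with its confidence interval.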